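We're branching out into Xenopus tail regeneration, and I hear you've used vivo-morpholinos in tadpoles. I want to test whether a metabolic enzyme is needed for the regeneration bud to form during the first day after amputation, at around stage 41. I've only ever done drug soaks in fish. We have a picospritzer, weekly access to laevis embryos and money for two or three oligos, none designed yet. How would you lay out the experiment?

I can't claim hands-on experience, but I'd buy two non-overlapping vivo-morpholinos and a standard control. Check Xenbase and ask Gene Tools to cover both the L and S homeologs with each. Choose translation blockers if you have an antibody or activity assay, and otherwise splice blockers, which you can verify by RT-PCR.

Your main risk is existing enzyme outlasting that first day, so dose about 24 hours before cutting and again at amputation. Anaesthetise in buffered MS-222 and inject the tail vein or tissue beside the planned cut, with fluorescent dextran to check delivery. Pilot roughly 2, 5 and 10 nl of 0.5 mM stock, choosing the highest dose that leaves uncut tails healthy. Store the oligos at room temperature.

At stage 41, remove the distal third of the tail, staying clear of the refractory period at stages 45 to 47. Use about 20 tadpoles per group across three clutches, comparing each oligo, the control and tracer alone. Measure knockdown in the removed tips, score bud area blind at 24 hours, and measure regrowth at 72 hours to distinguish delay from failure.

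If an inhibitor exists, try a 0 to 24 hour soak before ordering, since it also tests timing more cleanly. If knockdown proves poor, fall back on F0 CRISPR.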